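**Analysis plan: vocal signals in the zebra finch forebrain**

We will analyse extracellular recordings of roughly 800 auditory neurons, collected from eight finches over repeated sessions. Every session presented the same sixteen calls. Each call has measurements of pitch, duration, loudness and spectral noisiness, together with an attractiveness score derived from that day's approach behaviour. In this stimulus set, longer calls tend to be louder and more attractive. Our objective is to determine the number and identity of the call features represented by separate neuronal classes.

The usual approach would cluster the responses and accept whichever feature set gives the highest adjusted mutual information (AMI), but this tends to underestimate the number of features. Duration, loudness and attractiveness have nearby cluster centres that may merge, and daily changes in preference are likely to widen the clusters. AMI's correction for chance can also lower the score when a real feature is added.

**Number of features.** We will establish the count by regression, accepting each additional feature while it explains at least another 5% of responses. The count at the AMI peak will be labelled conservative. A smaller peak count will not, by itself, be grounds for dropping a feature.

**Preparation.** Task-related responses will be averaged by call. We will pool sessions with similar preferences, dividing bimodal groups and excluding outliers. Responses and features will be centred and scaled to unit length, and the features' dot products will be inspected for likely mergers. Responses will be mirrored to accommodate both coding signs. We will interpret results as neuronal classes only if clustering exceeds that in category-free simulations.

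**Identity of features.** Spherical k-means with two to twelve clusters will supply partitions U. Two-cluster solutions will be shown but excluded from selection because they may reflect mirroring. For every feature subset, assignment to the nearest signed feature by cosine similarity will supply V. We will calculate AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), where MI is mutual information, E[MI] is its expectation under chance and H is entropy. Scores will be averaged with weights proportional to pool size. Our primary result will be the best subset at the regression count.

**Validation and reporting.** Evidence on the extent of undercounting is sparse, so we will apply no fixed multiplier. We will instead measure recovery in simulated populations with known features and our own correlations, noise and session variability. We will present the complete grid, its jackknife stability, the best subset at every size and the features that recur across pools.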